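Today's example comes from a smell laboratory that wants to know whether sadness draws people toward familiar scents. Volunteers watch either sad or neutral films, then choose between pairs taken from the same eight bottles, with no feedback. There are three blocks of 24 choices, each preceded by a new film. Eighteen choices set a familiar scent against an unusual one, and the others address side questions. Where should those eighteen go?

Put all eighteen in the first block, and make that group comparison your primary test. Six per block looks balanced, but a new film can make people report sadness again while its pull on their choices keeps shrinking. An even split could cost a third to a half of your effect, so you would need roughly two to three times as many volunteers. Let the side questions wait. The evidence for this fading is still limited, so plot the group difference in scent choices by block in a pilot. Sadness ratings cannot answer that question.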